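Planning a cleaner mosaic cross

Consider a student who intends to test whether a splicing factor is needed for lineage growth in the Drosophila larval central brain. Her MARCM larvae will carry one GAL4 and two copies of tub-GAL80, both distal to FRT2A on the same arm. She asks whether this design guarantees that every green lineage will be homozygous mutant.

It does not, although it is the right starting design. Central brain neuroblasts can turn off intact tub-GAL80 and found labeled lineages without recombining. A second copy eliminates these in some reporter lines but leaves up to several per brain in others, and complete suppression in a MARCM cross is unproven. She should keep her design and count clones in about 20 lobes each from shocked and unshocked siblings reared alike. Before accepting any normal-sized lineage as mutant, she must check its genotype independently of GAL4, beginning with a stain for the splicing factor.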